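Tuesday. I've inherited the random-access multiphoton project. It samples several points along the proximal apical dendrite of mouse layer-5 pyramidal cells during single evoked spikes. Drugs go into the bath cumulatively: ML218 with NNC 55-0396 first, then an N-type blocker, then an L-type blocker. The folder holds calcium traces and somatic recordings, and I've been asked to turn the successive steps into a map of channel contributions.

What would make each step a channel's share? I'd need selective block and an unchanged spike at each point, and somatic traces can't establish the latter.

The first addition may lower the dendritic spike. I would then credit T-type channels with calcium lost through other routes, and every later step would inherit that altered spike. The N-type step could even go upward, since losing BK potassium channel activation broadens the spike. Other groups' experience is mixed, so I have to find out here.

My priority is voltage imaging at the mapped positions, testing each treatment separately with matched bath delivery. I'll use JPW1114 on a 20 kHz camera, aiming for 8–10 cells, and compare heights and peak-aligned shapes against prestimulus noise.

If I see early broadening or extra calcium, I'll put 1 μM iberiotoxin on first, add the blocker and take 1 − both/iberiotoxin, remembering that this describes a broadened spike. A smaller spike means an unresolved share and a repeat with an unrelated compound.

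For now, I can map only drug-sensitive fractions, unranked and flagged for possible spike changes.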